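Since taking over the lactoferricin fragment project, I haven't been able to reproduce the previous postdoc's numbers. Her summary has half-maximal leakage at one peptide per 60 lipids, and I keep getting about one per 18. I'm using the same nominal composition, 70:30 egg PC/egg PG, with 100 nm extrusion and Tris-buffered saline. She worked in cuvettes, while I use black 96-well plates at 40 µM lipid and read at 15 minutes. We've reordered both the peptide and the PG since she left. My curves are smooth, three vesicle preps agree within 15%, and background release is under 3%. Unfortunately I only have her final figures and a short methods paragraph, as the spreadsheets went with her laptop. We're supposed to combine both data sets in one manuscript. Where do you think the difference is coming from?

My best bet is that the two ratios describe different things. Yours is total peptide per lipid at 40 µM, where much of the peptide may remain in solution. She may have used more lipid or reported bound peptide. Your midpoint is 2.2 µM, and a bound ratio of 1:60 needs only 0.67 µM, so the results would agree if about 30% of yours is bound.

To test this, measure the half-maximal dose at about 20, 40, 100, 200 and 400 µM lipid and plot it against lipid concentration. The slope is the apparent bound ratio and the intercept is the apparent free peptide concentration. A slope near 1:60 would largely settle it. Leakage may overstate binding, so if her ratio came from Trp fluorescence, compare using that method. Check her figures too, since a midpoint in µM alongside a total ratio gives away her lipid concentration.

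Next most likely is adsorption to the plate, which is common with cationic peptides and also inflates that intercept. Run the same vesicles and peptide in your usual plate, a nonbinding plate and a stirred cuvette. I'd do this first, as it takes an afternoon, and switch plates if it matters. Follow the release for an hour, in case she simply read later.

Third come the concentrations and new lots. Counterions and water can make weighed peptide stocks 20 to 40% weaker than intended, though rarely threefold. Check yours by absorbance at 280 nm if it contains Trp, and run a phosphate assay on the vesicles, since consistent preps can share a systematic error. Compare the peptide certificates for terminal amidation and any disulfide, as either can change activity substantially. I'd only try another PG lot if all that comes up clean.

For the manuscript, digitise her curves and ask her for the lipid concentration, read time and how she defined the ratio. If matching her conditions recovers her number, report both sets with their conditions. Otherwise, repeat the key comparisons yourself and use hers only as separately labelled supporting data.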